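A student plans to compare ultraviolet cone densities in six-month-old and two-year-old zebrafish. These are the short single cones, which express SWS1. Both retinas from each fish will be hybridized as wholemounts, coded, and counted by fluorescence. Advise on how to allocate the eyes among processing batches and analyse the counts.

**Model answer.** The measurement requires exposed structures to withstand repeated extraction and washing. Such handling favours whatever is held most firmly. A washed myosin pulldown, for example, can lack the motor's real partner calmodulin, probably because it dissociates quickly.

Here cones could be shed, lowering densities. If older tissue were more fragile, damage would pass for ageing, however well the batches were balanced.

Hybridization can underestimate cone density in damselfish, probably through photoreceptor loss, and zebrafish should be checked for it. Allocate only one eye per fish to hybridization, mixing ages within batches, to confirm that SWS1 coincides with short single cones. Count that type morphologically in the fixed, unhybridized partner at about 200 systematic random sites. Compare matching regions between eyes to detect a shortfall, and test the age effect on unhybridized densities, with fish as replicates.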